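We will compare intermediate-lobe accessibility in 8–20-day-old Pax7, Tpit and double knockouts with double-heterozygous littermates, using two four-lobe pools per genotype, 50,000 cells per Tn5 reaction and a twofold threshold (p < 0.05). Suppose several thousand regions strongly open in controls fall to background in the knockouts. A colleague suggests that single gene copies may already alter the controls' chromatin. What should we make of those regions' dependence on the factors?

Let's draw three levels for one region: wild type, double heterozygote and knockout. Our colleague could be right that the middle level differs from the first. If one copy of each gene opens chromatin less effectively, though, our contrast shrinks and we miss some dependent regions. To mislead us about these hits, heterozygosity would have to open thousands of normally closed sites, which is implausible. We see them strongly open with one copy and at background with none.

Next we can ask whether we are comparing the same cells. Pax7 and Tpit establish melanotrope identity, so removing them changes what intermediate-lobe cells become. Some sites could therefore close through downstream changes in fate. That is likely enough to limit claims of direct action, but those sites still need the factor in order to be open in this tissue. A general failure of tagmentation would instead flatten shared promoters too, which we can readily see in the same data.

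We should read these regions as dependent, directly or indirectly, on whichever factor's loss closes them. Regions lost in both single knockouts require both factors, although Pax7 and Tpit may act at different steps. The heterozygous controls are adequate for that conclusion, and wild types would be needed only to measure dosage effects.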